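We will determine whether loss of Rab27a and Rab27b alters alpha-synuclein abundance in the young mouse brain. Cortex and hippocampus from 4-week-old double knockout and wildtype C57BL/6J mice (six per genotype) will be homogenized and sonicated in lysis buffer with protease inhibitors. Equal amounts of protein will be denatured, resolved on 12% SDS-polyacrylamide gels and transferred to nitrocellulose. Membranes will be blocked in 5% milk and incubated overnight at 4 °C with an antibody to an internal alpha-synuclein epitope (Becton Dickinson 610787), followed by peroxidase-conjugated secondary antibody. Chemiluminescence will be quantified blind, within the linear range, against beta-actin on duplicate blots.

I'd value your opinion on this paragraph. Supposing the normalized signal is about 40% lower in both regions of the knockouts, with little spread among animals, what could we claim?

A weaker band could reflect less protein or poorer detection of the same amount. Epitope masking deserves consideration because altered trafficking might change the conformation or binding partners of alpha-synuclein. However, denaturation and SDS electrophoresis remove those associations before the antibody is applied. Masking would require a covalent change within the internal epitope on roughly 40% of the molecules, specifically in knockouts and in both regions. Nothing about Rab27 loss predicts that, and the familiar serine 129 phosphorylation and common C-terminal truncations lie outside this antibody's epitope.

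A second possibility is that protein has moved into aggregates that escape extraction or the monomer band. This would also need to involve about 40% of the pool, which is implausible for endogenous alpha-synuclein in sonicated tissue from four-week-old mice without seeding or overexpression. Monomer can also wash off nitrocellulose, but that should affect both genotypes proportionally on a shared membrane and would not produce a consistent genotype difference.

The result would therefore support the claim that Rab27a/Rab27b double knockout mice have about 40% less alpha-synuclein protein, relative to beta-actin, in cortex and hippocampus at four weeks. The design is sound for that conclusion. It would not identify which paralogue is responsible, or whether synthesis, degradation or secretion has changed. The paragraph would benefit from stating the lysis detergent and whether lysates were cleared before loading.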